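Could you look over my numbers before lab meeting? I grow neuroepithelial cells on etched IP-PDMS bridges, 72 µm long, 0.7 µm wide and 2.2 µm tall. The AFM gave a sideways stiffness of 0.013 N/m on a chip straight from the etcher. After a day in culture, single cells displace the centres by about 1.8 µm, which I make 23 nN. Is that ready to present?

Present it as roughly 4 nN, marked provisional. Your chip was calibrated dry, and simply submerging such bridges can cut their stiffness about sixfold. That factor is known for only one design and process, so replace it with a measurement.

1. Mount a chip with bridges near its edge at 90°, so the AFM pushes across their width. Cover it with liquid.
2. Choose a calibrated tipless cantilever with stiffness k_c within threefold of 0.002 N/m.
3. Press slowly on rigid substrate and at midspan. With S as the rigid slope divided by the bridge slope and θ as cantilever tilt, k = k_c/[(S − 1)cos²θ].
4. Repeat in warm medium across your culture period, expecting little change over two days.
5. Check linearity out to 1.8 µm. Multiply live deflections by k, or use the measured curve if it bends.

Don't substitute a calculated stiffness or apply a large-deflection multiplier meant for untensioned beams. Models lacking prestress can fall three to eight times below even the wet value.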